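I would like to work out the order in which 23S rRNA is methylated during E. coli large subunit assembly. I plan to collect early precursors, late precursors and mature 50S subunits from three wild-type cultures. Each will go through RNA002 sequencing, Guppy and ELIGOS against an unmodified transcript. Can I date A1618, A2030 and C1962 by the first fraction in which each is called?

Two of your sites, A1618 and C1962, go uncalled by that pipeline in at least one wild-type strain despite being methylated, whereas A2030 is called. Their blanks could therefore masquerade as late methylation. Experience varies between labs, so test your mature subunits first. Subsample each replicate to the precursor's depth at the site, which must reach 20 reads, and compare it individually with the transcript. Demand a call in all three, unexplained by neighbours within 10 nucleotides. For sites that pass, confirm precursor blanks independently before ordering them. Date the remaining sites with another assay.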